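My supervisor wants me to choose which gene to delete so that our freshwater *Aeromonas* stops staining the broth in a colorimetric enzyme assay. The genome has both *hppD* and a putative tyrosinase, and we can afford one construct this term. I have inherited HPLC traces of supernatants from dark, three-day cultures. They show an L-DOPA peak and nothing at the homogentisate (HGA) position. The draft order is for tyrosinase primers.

Before ordering anything, I need to ask whether those traces could have shown HGA at all. By day three they might well not. Free HGA can appear briefly around the start of browning and then vanish, probably through oxidation, while its products keep polymerizing and deepening the colour. L-DOPA turns up in unpigmented *Aeromonas* too. These data cannot choose my gene.

I will regrow the strain under the same conditions and establish when colour first appears, following filtered supernatant at 400 nm. The sample that matters is the one taken at that first tint. Even waiting until the next morning could lose most of the HGA. Because the window is known mainly from one strain, and only roughly, I will collect on both sides too, no more than 12 h apart.

Each aliquot needs 10 min at 16,000 × g, then 100 µL of glacial acetic acid per mL of supernatant, a second spin, and storage at −20°C. After threefold dilution in 10 mM acetic acid and 0.45 µm filtration, I will run 20 µL on C18 (4.6 × 250 mm, 5 µm) at 1 mL/min in 90% 10 mM acetic acid and 10% methanol. Detection is at 290 nm for HGA and 260–280 nm for L-DOPA, against fresh standards. Negative-ion electrospray can confirm the peaks, at m/z 167 and 196 respectively.

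If HGA shows up around onset, I will target *hppD*, which encodes the enzyme that makes it. I would then expect the deletion to lose both HGA and colour, and the complemented strain to regain both, with all strains sampled when the parent starts to brown. If HGA is still missing, I will try earlier and closer samples, and check L-DOPA in an unpigmented relative, before committing to the tyrosinase. A week of flasks is cheaper than a term on the wrong construct.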